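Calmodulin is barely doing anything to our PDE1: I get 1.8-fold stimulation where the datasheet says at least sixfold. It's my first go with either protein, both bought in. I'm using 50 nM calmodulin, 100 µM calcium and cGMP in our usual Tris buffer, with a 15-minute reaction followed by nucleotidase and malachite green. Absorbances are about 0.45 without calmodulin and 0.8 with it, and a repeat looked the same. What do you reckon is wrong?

My best bet is that the stimulated reaction has run out of cGMP or saturated the malachite green. Run a PDE1 dilution series at 5, 10 and 15 minutes alongside phosphate standards, aiming for under 20% conversion with nucleotidase in excess.

On the same plate, check for an inflated baseline:

- Omit PDE1 to reveal phosphate contamination. A blank of 0.38 would turn your result into sixfold stimulation. Subtract it, and replace or desalt the offending reagent.
- Replace calcium with 1 mM EGTA. If basal activity falls, suspect contaminating calmodulin and use EGTA for your baseline.

If stimulation stays low, titrate fresh calmodulin up to 500 nM with 0.1 mg/mL BSA. Persistently high activity in EGTA suggests proteolysed PDE1, which no longer needs calmodulin, so request a replacement.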